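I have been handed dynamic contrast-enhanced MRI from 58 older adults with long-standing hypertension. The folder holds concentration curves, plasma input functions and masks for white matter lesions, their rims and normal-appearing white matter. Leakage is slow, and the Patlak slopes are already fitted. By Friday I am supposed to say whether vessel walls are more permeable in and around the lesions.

The slope, PS, is roughly permeability times vessel surface, so comparing slopes cannot settle this. I also need the intercept, plasma volume (vp). I will fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, repeat without vp, and report both sets of contrasts with confidence intervals, plus vp and its effect. Labs disagree on whether lesion and rim vp run high or low, so I must check ours. A surviving increase would only suggest leakier walls. A vanishing one would not exclude them, because lesions can have fewer, wider vessels holding more plasma per unit surface.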